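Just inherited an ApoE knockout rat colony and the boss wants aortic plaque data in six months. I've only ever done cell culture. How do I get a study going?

Start with your facility vet this week, because protocol approval and training can take two months. Also warn your boss that ApoE knockout rats develop plaque much more slowly than the mice, so six months may yield only early fatty streaks. Ask the previous owner for diet records, unexplained deaths and stored aortas.

I'd run it this way:

- In months one and two, confirm genotypes, order diet and learn handling and dissection. Once approved, examine a few of the oldest knockouts to see whether this line makes plaque. Use existing adults for the study, since breeding costs three months.
- Allocate 10 to 12 rats each to knockout on Western diet, knockout on control diet and, if available, wild type on control diet. Balance age and sex, and randomize by cage.
- Feed for 12 to 14 weeks, using about 21% fat and 0.15 to 0.2% cholesterol by weight, without cholate. Avoid the harsher Paigen recipe (21% fat, 1.25% cholesterol, 0.5% cholic acid), which can kill these rats within two weeks, apparently through pulmonary edema. Tolerance varies between labs, so pilot even the Western diet in a few knockouts for four weeks first. If they sicken or the deadline can't stretch, use chow and expect mild root lesions.
- Check them daily (twice daily in the pilot), weigh twice weekly at first, and agree on humane endpoints. Labored breathing needs the vet immediately.
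- Collect about 200 µL of tail blood into EDTA at baseline, week two and then monthly for cholesterol and triglycerides. Bleed pilot rats weekly from day five, and stop the diet if lipids keep climbing steeply.
- At termination, perfuse with PBS and then 4% paraformaldehyde. Stain the opened aorta and 10 µm aortic root cryosections with Oil Red O, and measure lesion area blind in ImageJ. Leave three weeks for this.

Book the histology core now and prioritize the root, where early lesions are most likely. Strip the outer fat from each aorta carefully, because it also stains red.

If the old rats have clean arteries, partial carotid ligation can accelerate lesions, but it needs a surgeon and gives carotid data. If substantial aortic plaque is essential, buy ApoE knockout mice, which reliably develop it after 12 weeks of Western diet.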